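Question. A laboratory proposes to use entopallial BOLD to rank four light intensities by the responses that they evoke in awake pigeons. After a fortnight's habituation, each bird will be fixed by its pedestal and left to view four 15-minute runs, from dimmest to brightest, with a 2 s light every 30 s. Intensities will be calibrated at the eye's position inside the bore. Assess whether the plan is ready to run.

Model answer. One might first doubt that the nominal intensities reach the eye, but calibration inside the bore covers that. The weaker point is that conditions are compared across a long period in which the subject has no incentive to remain alert. Under monotony, arousal tends to sink, and its effects are then credited to whatever the experimenter was varying.

Pigeons at ease in a holder close their eyes and doze. If this increases through the session, the brightest lights will fall on the sleepiest birds. Their responses will probably be underestimated, and the laboratory could report a saturation that isn't there. Shuffling the intensities would spread the loss without preventing it, and excluding affected trials might leave too few at each level.

The plan therefore needs motivation in every trial, as well as a shuffled order. Under an approved protocol, the birds should go without water overnight and regain it after scanning. During each light, whatever its intensity, about 0.2 ml should appear at the beak tip for 1 s, with nothing demanded in return. The evidence for the benefit is informal, but the cost in motion is slight, since a firmly fixed head moves less than about 0.05 mm during drinking.

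Reward-related activity should be managed without giving up the reward. The laboratory should keep the sip constant, restrict analysis to the entopallium, and describe the responses as light plus water. It should also record from a piezoelectric sensor under the free jaw, subtracting a nearby reference sensor, to verify that the birds drink at all four intensities.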